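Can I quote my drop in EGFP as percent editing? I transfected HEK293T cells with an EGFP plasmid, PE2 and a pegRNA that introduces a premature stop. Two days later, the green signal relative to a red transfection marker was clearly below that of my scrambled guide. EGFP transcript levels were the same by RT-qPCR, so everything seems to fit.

Your dimmer signal can arise in two ways: some plasmids acquire the stop, and a nickase targeting the gene can lower protein without editing. The second effect can leave mRNA flat, and scrambled guides miss it, so your drop probably overstates editing.

Add wells containing your pegRNA and Cas9 H840A without reverse transcriptase. Their fractional drop from the scrambled wells is your background. Harvest DNA alongside the 48-hour reading and deep-sequence the target. Quote exact intended edits over all aligned reads as the efficiency. Until then, call your result protein reduction.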